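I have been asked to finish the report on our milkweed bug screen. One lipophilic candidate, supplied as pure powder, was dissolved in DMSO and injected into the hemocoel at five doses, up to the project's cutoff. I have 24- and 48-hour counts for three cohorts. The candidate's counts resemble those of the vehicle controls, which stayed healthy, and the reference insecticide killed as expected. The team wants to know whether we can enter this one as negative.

A greasy compound in plain solvent makes me think about delivery. When such a solution goes onto the cuticle or a leaf, it can look inactive despite being fully dissolved, and I would repeat with 0.01% Tween-80 in doses and controls. These bugs were injected, though. The needle already carried the compound past the waxy surface, so help with spreading there is irrelevant. With both controls behaving, I will read the counts as usual and enter it as having no detectable toxicity by injection through 48 hours, stating the vehicle and dose range.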